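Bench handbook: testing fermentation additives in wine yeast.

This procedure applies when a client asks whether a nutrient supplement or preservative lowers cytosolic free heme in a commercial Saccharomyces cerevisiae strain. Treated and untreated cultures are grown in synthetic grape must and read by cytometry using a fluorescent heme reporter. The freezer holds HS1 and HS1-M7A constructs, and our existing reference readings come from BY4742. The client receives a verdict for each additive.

A hasty report could label the client's yeast heme-deficient and every additive inert, both because M7A was almost empty from the start.

1. Establish the strain's HAP1 genotype. BY4742 has the defective S288C allele, which accounts for its 20-50% M7A occupancy. Strains with functional Hap1 normally keep much less heme free.
2. Plan on HS1 if Hap1 is functional. In such laboratory strains it is around 70% occupied and can register a loss, whereas M7A usually cannot. With defective Hap1, plan on M7A.
3. Calibrate both constructs in the client's strain, since borrowed limits can distort occupancy. Heme-depleted cells give R_empty, and permeabilized cells saturated with hemin give R_full. Convert the eGFP/mKATE2 ratio R using (R − R_empty)/(R_full − R_empty).
4. Pilot both in untreated must at the intended sampling time. The guide values come from limited log-phase glucose measurements and may not hold here. Test additives with the sensor whose distance from empty best exceeds replicate noise.
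5. Measure total heme before reporting any deficiency, because free and total pools can move in opposite directions.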